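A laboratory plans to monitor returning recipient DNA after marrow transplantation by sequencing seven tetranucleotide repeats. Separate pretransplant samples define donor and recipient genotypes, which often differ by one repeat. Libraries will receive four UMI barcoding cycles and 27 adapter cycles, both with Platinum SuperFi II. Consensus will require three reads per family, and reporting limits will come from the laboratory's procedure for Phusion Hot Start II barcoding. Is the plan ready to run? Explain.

Model answer: Confusion over whose alleles are whose is excluded by the separate reference samples. The weakness is that a background established with one component is being applied to another. Resemblance on paper does not ensure equal rates of every error. Moreover, when a component acts at the start of a copying chain, its mistakes can fill a family of copies and pass as genuine.

The component here is the barcoding polymerase, and the background is stutter from strand slippage. Donor molecules that lose a repeat can match a recipient allele, so excess stutter would inflate the recipient fraction and might falsely suggest relapse.

The plan is therefore not ready. SuperFi II can stutter about twice as much as Phusion, an unexplained difference given that both have proofreading and a DNA-binding domain. Consensus cuts both rates roughly threefold without evening them out. Changing the adapter enzyme helps less, even in raw reads, despite its many cycles. The laboratory should start with Phusion for barcoding, compare any substitute on unmixed donor DNA with the adapter enzyme fixed, and derive limits for each locus from the enzyme and lot it will actually use.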